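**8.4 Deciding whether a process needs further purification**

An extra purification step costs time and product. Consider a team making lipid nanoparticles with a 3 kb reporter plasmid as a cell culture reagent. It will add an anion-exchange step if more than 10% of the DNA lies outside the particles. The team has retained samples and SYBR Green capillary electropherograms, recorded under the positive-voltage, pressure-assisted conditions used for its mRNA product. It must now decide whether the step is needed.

The existing records cannot settle this decision. Conditions that isolate free mRNA leave free plasmid superimposed on the particles, which themselves fluoresce with the dye. Assigning the combined signal to particles may excuse a necessary purification, whereas assigning it to DNA may prompt a needless one.

The retained samples must be reanalysed with **suppressed electroosmotic flow and reversed polarity**, under which free plasmid clearly precedes the particles.

*Separation.* Treat a 50 µm silica capillary (40 cm total, 30 cm effective) with dynamic neutral coating for one minute in place of NaOH. Introduce 25 mM Tris, pH 8.0, containing 1:10,000 SYBR Green. Stain intact material by adding 1:100 dye at 10% by volume, inject at 1 psi for 10 seconds, and apply −10 kV with 0.6 psi forward pressure. Record 520 nm emission under 488 nm excitation. Approximate migration times are 2–3 minutes for DNA and 4–7.5 minutes for particles. Poor resolution calls for a different voltage-to-pressure ratio, with the normal-polarity range of 15–25 kV/psi as a provisional guide.

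*Identification.* Establish that the earlier peak rises proportionally with added plasmid and gains signal when particles are disrupted. For disruption, expose unstained aliquots to 10–50% propanol for ten minutes at room temperature, adopting a concentration at which further propanol releases no more DNA.

*Decision.* Encapsulation dims fluorescence, so raw area ratios would bias the team toward purification. Determine free and total concentrations from intact and disrupted aliquots, each with matrix-matched plasmid standards and dilution corrections. Add the step if 100 × free / total exceeds 10.

*Limitations.* Experience with this separation is narrow. Before committing, use spiked samples to establish recovery, linearity and a detection limit well below the threshold. External DNA–lipid complexes may be counted as free. Normal polarity remains the better choice for comparing particle subpopulations between batches.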